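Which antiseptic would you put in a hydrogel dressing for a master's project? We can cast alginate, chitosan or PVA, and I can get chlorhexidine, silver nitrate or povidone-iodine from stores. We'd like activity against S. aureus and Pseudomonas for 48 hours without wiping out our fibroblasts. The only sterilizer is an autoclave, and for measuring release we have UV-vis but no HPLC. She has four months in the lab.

I'd use chlorhexidine in PVA. It absorbs near 255 nm, where PVA interferes little, and the gel needs no chemical crosslinker. The catch is that concentrations that control Pseudomonas can harm cultured fibroblasts, so make finding the best compromise the aim of the project.

Dissolve highly hydrolyzed PVA at 10% w/v at about 90 °C and autoclave it at 121 °C for 15 minutes. Once it cools, add chlorhexidine digluconate aseptically, starting with 0, 0.01, 0.05 and 0.2%. Cast it 2 mm thick and give it three cycles of freezing overnight at minus 20 °C and thawing. Don't autoclave the finished gels, as they will melt.

Measure release at 32 °C at 1, 2, 4, 8, 24 and 48 hours, using extracts of drug-free gels as blanks. Chlorhexidine can precipitate with chloride and phosphate, so check standard recovery in your release medium, or use dilute acetate buffer at pH 5.5. Expect an early burst, which a drug-free PVA facing layer may soften.

She should spend the first three weeks measuring MICs and fibroblast toxicity with chlorhexidine solution, then adjust the loadings. Allow five weeks for formulation and release, six for biological testing, and the rest for repeats. Transfer gels to a fresh inoculum at 24 hours and count survivors at 48 to show sustained activity. Test fibroblasts against gel extracts, aiming for at least 70% viability, and match the serum content and gel-to-liquid ratio across both assays so they are comparable.

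Silver nitrate in PVA is my fallback if Pseudomonas needs too much chlorhexidine, although it is also cytotoxic, is sensitive to light and chloride, and needs a colorimetric release assay. Blending in chitosan is worth trying if you narrowly miss the antibacterial target. Alginate suits heavily exuding wounds but degrades on autoclaving, and I'd skip povidone-iodine because its activity is hard to sustain for 48 hours.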